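On a blot of the enzyme PTEN, one band should fade and another darken as the protein oxidizes. With the oxidant S-nitrosocysteine, the first can fade without the second appearing, probably because the antibody's foothold is concealed. An assay that works with peroxide then understates oxidation.

At sea, the microbe Richelia advertises itself inside diatoms by fluorescing orange. In some populations of one host it is unaccountably red, and filter counts miss it while still finding it in neighbouring species. In each case, success with one form lends false confidence about another.

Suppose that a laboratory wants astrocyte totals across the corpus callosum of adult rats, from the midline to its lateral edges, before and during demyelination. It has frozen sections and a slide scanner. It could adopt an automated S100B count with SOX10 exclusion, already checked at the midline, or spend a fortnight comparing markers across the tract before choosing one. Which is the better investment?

The first option carries a detector beyond the population on which it was checked, where variants lacking its target would silently lower the total. The midline is the reassuring peroxide control, and lateral astrocytes could be the red symbionts.

In mice, limited evidence shows that S100B labels nearly all midline GFAP-positive cells during demyelination but can miss a third or more laterally. For rats this is only a suspicion, though it would make the tract's edges look falsely depleted.

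Spend the fortnight, and let coverage decide before ease of scoring. Co-stain each condition for GFAP, S100B, SOX10 and DAPI, keeping midline and lateral fields separate. Among SOX10-negative cells, tally those with either marker alone and with both. Many lateral GFAP-only cells would confirm the suspicion and favour GFAP or locally validated ALDH1L1. Keep S100B only where its share is high in both conditions.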